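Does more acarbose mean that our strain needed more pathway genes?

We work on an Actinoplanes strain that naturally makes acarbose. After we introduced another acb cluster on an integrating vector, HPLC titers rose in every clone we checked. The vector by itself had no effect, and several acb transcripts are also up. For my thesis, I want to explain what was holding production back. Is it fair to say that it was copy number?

Build a strain with the native cluster deleted and one copy at your integration site before you credit copy number. Your added cluster has a different chromosomal neighborhood, which could itself improve output. In Streptomyces, a moved copy can perform as well as two copies, but it can also bring no benefit. That evidence is narrow and labs get different answers, so you will have to find out what happens in your Actinoplanes.

Start with the deletion, and make sure acarbose production ends. Try to take out the full stretch present in your vector, since any regulatory or self-protection genes left behind will be present twice afterward.

Next, integrate the construct into both the deletion mutant and its parent. Use DNA cloned from that parent, or sequence it, so that a variant pathway cannot explain the difference.

Then check where it landed and how often. Junction sequencing plus a Southern blot of a pulsed-field gel will do. Integrating vectors can use secondary sites, so a strong producer may have more copies than you think.

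Ferment several independent isolates of each construction in the same run as the parent and vector control, and compare their full spread of titers.

The deciding comparison uses three values: E for the empty vector, R for the relocated single copy, and D for two copies. The total gain is (R − E) + (D − R), meaning relocation plus the effect of also having the native cluster. R near E, with D above both, supports dosage. R near D means that relocation is sufficient, though precursors could be limiting both strains. R in between suggests a share for each.

Finally, follow biosynthetic transcripts, and any regulatory and resistance ones, over time. Your higher transcript levels fit both accounts and cannot choose between them.

If the deletion is impractical, say in your thesis that the cluster increased titer beyond the vector control through copy number, location or both.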